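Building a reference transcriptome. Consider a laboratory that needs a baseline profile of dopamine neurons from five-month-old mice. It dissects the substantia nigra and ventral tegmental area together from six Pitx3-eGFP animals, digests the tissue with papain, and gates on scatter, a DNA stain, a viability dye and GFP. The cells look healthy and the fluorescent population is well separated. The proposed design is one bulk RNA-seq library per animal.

These gates establish that a cell is healthy and labelled, but they leave its transmitter unknown. Pitx3-eGFP also marks mostly medial neurons with little Slc6a3 (Dat). About half express some Th, while the others appear glutamatergic or GABAergic. Although Dat-low neurons are only a tenth or so of labelled cells in place, they can make up more than half after adult isolation. The library then understates dopamine transcripts and overstates glutamate and GABA markers.

The chief remedy is a second criterion. Require a Dat-Cre-driven red reporter alongside GFP, and report that the resulting profile covers classical dopamine neurons and excludes Dat-low subtypes.

Validate the sort against intact tissue. Count reporter, TH and Slc6a3 overlap in five-month-old sections that span the midbrain and its midline, then classify a sorted aliquot cell by cell. Watch for Th-negative cells carrying Nxph4 and Slc17a6, or Gad2 and Slc32a1, remembering that some Th-positive neurons share these markers. Take all abundances from the sections. Because the enrichment is sparsely documented and may vary with protocol, each laboratory should measure its own.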